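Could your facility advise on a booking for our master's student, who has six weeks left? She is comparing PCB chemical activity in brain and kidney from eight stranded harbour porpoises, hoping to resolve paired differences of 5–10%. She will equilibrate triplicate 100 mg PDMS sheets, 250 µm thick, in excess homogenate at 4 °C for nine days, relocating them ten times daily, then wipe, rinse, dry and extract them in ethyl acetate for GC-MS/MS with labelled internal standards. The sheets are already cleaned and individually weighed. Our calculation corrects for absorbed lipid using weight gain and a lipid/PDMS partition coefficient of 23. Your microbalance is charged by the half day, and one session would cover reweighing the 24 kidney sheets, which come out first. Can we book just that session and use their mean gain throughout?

The saving depends on how much a wrong weight gain moves her result. With a partition coefficient of 23, each milligram of lipid holds as much PCB as 23 mg of PDMS, so the correction divides by 100 mg plus 23 times the gain. Every 0.1 mg is therefore worth about 2.3%. A difference between brain and kidney of roughly 0.2 to 0.5 mg would create or erase the whole 5 to 10% she hopes to resolve.

Can anything rule that out? If total gains were always below about 0.05 mg, I wouldn't mind, but uptake of several tenths of a percent is plausible for silicone in tissue, and that is several tenths of a milligram here. Identical sheets and handling would help if both tissues offered the same lipid. However, brain is typically much fattier and richer in cholesterol and myelin lipids. That doesn't prove its sheets will gain more, since polar lipids enter silicone poorly, but it gives me no grounds for assuming equality. Even a small, consistent kidney gain would tell us nothing direct about brain.

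Would the rest of the design absorb the error? Triplicates and eight pairs reduce scatter, but a tissue bias would run the same way in every animal. Labelled standards correct analytical recovery and cannot distinguish PCB held in lipid from PCB held in polymer. An ordinary balance reading to 0.1 mg is too coarse for comfort. Nor can she come back to it later, because ethyl acetate removes the lipid along with the PCBs, and repeating the exposure would cost at least nine days of her six weeks.

Please book a second half day for the brain sheets, and have her weigh all 48 after drying and before extraction, correcting each with its own gain. The tissues may turn out to match, but I am confident that she cannot defend a 5% difference by assuming they do.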